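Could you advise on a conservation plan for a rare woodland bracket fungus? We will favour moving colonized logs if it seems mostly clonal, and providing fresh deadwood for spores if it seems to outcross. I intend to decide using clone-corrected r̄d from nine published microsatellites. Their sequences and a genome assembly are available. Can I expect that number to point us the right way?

It could mislead you if some of the nine cover the same DNA. That occurs in a pine pathogen's panel, though it may not in yours. Overlap means tight linkage, which would probably make an outcrossing fungus look more clonal, by a margin that isn't known. Before testing, find each marker's coordinates with blastn. Where markers overlap or cluster, try keeping just one as a first measure, then reassign genotypes and redo both clone correction and the test. If that changes the answer, plan from the reduced panel, and tell the managers whether lower power could be responsible.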